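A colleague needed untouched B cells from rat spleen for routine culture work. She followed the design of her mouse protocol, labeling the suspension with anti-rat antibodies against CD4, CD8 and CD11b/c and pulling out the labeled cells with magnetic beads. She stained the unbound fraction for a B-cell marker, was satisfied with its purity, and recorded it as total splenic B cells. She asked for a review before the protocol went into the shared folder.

Replace anti-CD4 with anti-CD3 or anti-TCRαβ. Marginal zone B cells lack CD4 in mice, but most display it in rats, nearly half at roughly T-cell intensity. Her beads could therefore capture half or more of them while follicular B cells pass through, and purity would still look excellent.

That loss is inferred from staining, so she should measure it. For marginal zone cells (IgM-high, IgD-low) and follicular cells separately, divide the number recovered by the number loaded. Much poorer marginal zone recovery means the product does not represent total B cells.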